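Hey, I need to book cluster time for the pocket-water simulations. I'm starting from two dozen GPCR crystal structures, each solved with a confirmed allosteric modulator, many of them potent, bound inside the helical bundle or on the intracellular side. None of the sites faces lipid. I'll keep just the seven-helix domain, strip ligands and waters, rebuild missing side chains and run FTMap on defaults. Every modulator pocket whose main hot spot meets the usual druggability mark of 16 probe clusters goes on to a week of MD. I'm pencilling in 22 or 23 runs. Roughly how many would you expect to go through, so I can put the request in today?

The estimate of 22 or 23 assumes that a pocket holding a potent ligand will almost always reach 16 clusters. Several things favour that. Ligand-bound structures should have their pockets already open, and excluding lipid-facing sites removes the class that FTMap handles worst. Trimming to the helical domain stops fusion partners from attracting probes, while side-chain rebuilding should matter little because residues contacting a ligand are usually resolved. Most of these pockets should therefore be detected.

Passing the threshold is harder, however. The mark of 16 was established mainly on soluble proteins, where one principal site often dominates. FTMap keeps about six clusters for each of 16 probe types, so roughly 96 clusters are shared across the whole protein. A site's score measures how well it competes for that fixed supply, and passing requires about a sixth of it in a single hot spot.

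A stripped GPCR offers considerable competition. There is the orthosteric cavity, often an extracellular vestibule, and an intracellular cavity, along with internal spaces vacated by water. With no membrane present, outer grooves can take some probes too. A long allosteric pocket may also divide its share among adjacent hot spots, giving perhaps 13 and 10 clusters and failing despite binding a ligand tightly. Potency offers limited protection, since a modulator can gain affinity across several moderate subsites. Modulators occupying the main intrahelical cavity should fare best, with smaller secondary pockets more likely to fall short.

The reasonable expectation is about 14 or 15 passes, with a plausible range of 10 to 18. That figure is a judgement, although a shortfall from 22 seems quite likely. Request 16 week-long runs today and, since mapping is cheap, map all 24 before the allocation is finalised. A pocket that misses the mark should not be read as undruggable, because its bound modulator is better evidence.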